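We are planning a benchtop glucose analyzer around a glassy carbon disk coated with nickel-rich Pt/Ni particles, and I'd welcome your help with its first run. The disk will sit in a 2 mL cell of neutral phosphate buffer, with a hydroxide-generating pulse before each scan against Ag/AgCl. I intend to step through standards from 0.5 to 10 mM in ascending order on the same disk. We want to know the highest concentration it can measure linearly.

A quick ascending series could understate your range, because any response lost with use would flatten the top of the curve and resemble saturation. Such a loss occurs at 10 mM glucose on laser-made carbon nanofiber electrodes with 1:3 Pt:Ni, even with a −0.9 V pulse before every scan. For those, holding at −0.2 V for 60 s after scanning, then renewing the solution, preserves performance better than holding at 0 or +0.2 V. Your disk and cell may behave differently, so check before calibrating.

1. Condition several matching disks in fresh buffer.
2. Read your 10 mM standard repeatedly, with new solution each time.
3. Compare four treatments on replicate disks: 60 s at open circuit, −0.4, −0.2 or 0 V, applied after each scan and before emptying the cell.
4. Plot raw oxidation current against reading number, since ratios can obscure fading.

Choose the steadiest treatment, dropping the hold if open circuit matches it. Should all four drift, try a short anodic pulse. Then run your standards with the chosen treatment after every scan, and take the linear limit from that curve.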